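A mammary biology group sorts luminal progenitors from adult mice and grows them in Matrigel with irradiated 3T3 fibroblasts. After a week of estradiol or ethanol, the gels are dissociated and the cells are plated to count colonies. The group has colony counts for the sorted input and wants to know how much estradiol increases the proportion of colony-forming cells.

Each colony count arises from the starting progenitors and everything that stimulated them in the gel. Write frequency, colonies per epithelial cell plated, as B + F for vehicle and B + F + E for estradiol. Here B is baseline, F is the fibroblast contribution, and E is the hormone's additional gain.

The treatment ratio is therefore 1 + E/(B + F). In human cultures, fibroblasts alone can nearly double frequency and leave little additional gain, so a twofold hormone response almost disappears.

Remove F by seeding 50,000 progenitors alone per 50 µL gel, a density at which human progenitors persist. Establish for seven days, then give vehicle or 10 nM estradiol for seven, without phenol red. Reserve feeders for the colony assay.

Human findings are limited and vary between labs, so pilot mouse survival and compare both formats at equal epithelial density. Measure Pgr, Greb1, H19 and Esr1 together at 24 hours, and perhaps on treatment day seven. Although estradiol usually induces human PGR, flat Pgr and Tff1 alone should not disqualify a culture.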